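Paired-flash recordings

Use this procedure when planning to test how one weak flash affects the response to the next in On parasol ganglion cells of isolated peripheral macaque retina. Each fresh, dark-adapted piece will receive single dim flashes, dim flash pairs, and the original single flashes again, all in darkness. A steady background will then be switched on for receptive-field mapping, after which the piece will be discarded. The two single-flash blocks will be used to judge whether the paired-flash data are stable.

1. Use the two dark blocks as planned, because both precede the mapping light. Trouble arises when a background falls between them. In isolated peripheral macaque retina, such exposure lifts On parasol dark gain slightly toward its dim-light peak, imitating drift.
2. Calculate each block's gain by subtracting preflash firing and dividing by flash strength, so that changes in spontaneous activity do not count as changes in response.
3. Accept the paired-flash data when the gains agree within trial scatter, since that is the stability you need, and proceed to mapping.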